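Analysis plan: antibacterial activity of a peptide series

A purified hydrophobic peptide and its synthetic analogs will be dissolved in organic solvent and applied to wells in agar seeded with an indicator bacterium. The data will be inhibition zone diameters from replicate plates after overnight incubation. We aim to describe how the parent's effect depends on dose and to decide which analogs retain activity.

No compound will be classed as inactive from high loadings alone. The conventional model has squared zone width increasing linearly with log dose, and limited solubility suggests a final plateau. However, a hydrophobic peptide's zone can peak and then vanish at a tenfold higher dose. We will therefore look for both limits of activity.

1. The parent will be piloted at 0.05, 0.5, 5, 50 and 100 µg per well, with a solvent control. Volume will be fixed, and concentration will be recorded as mass divided by volume.
2. Roughly twofold steps will be added on either side of the best dose, particularly between the highest active dose and the next inactive one.
3. Well spacing will allow for the largest pilot zone plus a margin, whichever dose produced it.
4. Blank high doses will be repeated beside an active dose diluted from the same stock. Inhibition by the dilution alone will exclude degraded stock and an insensitive lawn as explanations.
5. Analogs will first be compared near the parent's best dose. Any that fail there will be tested over the full range before classification.
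6. Plots will include every dose, with blanks retained. We will report the lowest active, best and highest active doses, stating when activity extends to the edge of the series. No rising or saturating curve will be fitted across a decline. If zones grow steadily, conventional regression will be used within the tested range.

Any decline will prompt inspection for precipitate and a broth dilution series read at every concentration. Continued inhibition at high broth concentrations would suggest poor delivery through agar, although neither check is a validated diagnostic.

Evidence for such declines is narrow, and their cause, frequency and occurrence in liquid culture are unknown. The range will be located again if the organism or conditions change.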